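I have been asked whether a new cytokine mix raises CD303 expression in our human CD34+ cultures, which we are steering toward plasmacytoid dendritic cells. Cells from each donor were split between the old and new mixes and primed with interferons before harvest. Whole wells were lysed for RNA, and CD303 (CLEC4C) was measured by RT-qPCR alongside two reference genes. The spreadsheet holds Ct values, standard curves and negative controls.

The essential step is to normalize CLEC4C to the reference genes and compare the mixes within each donor. CD303 can mislead in these cultures when it is detected with an antibody, because CD123-intermediate cells can bind the reagent nonspecifically, probably through CD64. Human IgG plus an Fc blocker addresses that problem. These measurements came from RNA, with no antibody involved, so the standard analysis applies.

First I will confirm that the negative controls are clean, the reference genes are stable, and amplification efficiencies are close to 100%. After averaging technical replicates, I will subtract the mean reference Ct from the CLEC4C Ct to get ΔCt. Subtracting each donor's old-mix ΔCt from the new-mix value gives ΔΔCt, and the fold change is 2^(−ΔΔCt).

I will run the paired statistics on ΔCt values, treating donors as the replicates, and plot each donor separately. A consistent increase can be reported as higher CLEC4C expression in the culture as a whole, which answers the question I was given.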